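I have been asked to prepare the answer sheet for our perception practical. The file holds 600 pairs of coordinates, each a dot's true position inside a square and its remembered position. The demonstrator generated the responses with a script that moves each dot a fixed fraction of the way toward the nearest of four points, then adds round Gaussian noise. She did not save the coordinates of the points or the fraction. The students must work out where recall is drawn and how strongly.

Fit four prototypes by least squares, as usual. I will model each response as r = (1 − w)x + wp, where x is the true position, p is the nearest prototype and w is the pull.

Could fixing the count hide anything? It could if people had made these responses. Human recall can be drawn toward more regions than expected, some stretched along edges or crowded near vertices, and a four-point fit returns four regardless. I would then pass each reproduction to a new person, repeat until the distribution settled, and map the whole density.

But a script made this file, and it used exactly four points. The count is known, the attractors have no extent, and the noise matches what least squares assumes. Chains would have no further structure to uncover.

So I will estimate the eight coordinates and w from several starting guesses, keep the solution with the smallest squared error, and bootstrap the pairs for intervals. After a look at the residuals for coding mistakes, those values go on the sheet.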